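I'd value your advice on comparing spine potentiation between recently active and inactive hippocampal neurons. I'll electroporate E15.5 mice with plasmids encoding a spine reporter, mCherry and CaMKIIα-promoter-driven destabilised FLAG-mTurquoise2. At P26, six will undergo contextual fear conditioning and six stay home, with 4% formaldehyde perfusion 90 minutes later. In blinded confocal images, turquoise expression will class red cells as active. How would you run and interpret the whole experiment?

Your comparison depends on turquoise being low at rest and rising after activity, so consider what drives it. The CaMKIIα promoter is constitutively active in excitatory neurons. The kinase responds to activity, but its promoter does not act as an immediate-early switch like that of Fos or Arc.

By P26, the cells will have carried the plasmid for about 30 days. Destabilisation gives a half-life of roughly two hours, so turquoise will already be at a steady level before conditioning. Even an immediate doubling of synthesis would raise it only about 40% in 90 minutes, before allowing for maturation, while plasmid dose can vary roughly tenfold between cells. Normalising to mCherry would reduce that scatter but cannot create activity dependence.

This could also give you a convincing false positive. Co-electroporated plasmid doses correlate, so bright turquoise cells will tend to carry more spine reporter and show more spines above threshold, even in home-cage mice.

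As planned, most red cells will probably be turquoise in both groups, and your classes will mainly reflect expression level. I would replace the promoter with E-SARE or a Fos promoter and validate it against endogenous c-Fos, or simply drop turquoise and stain for c-Fos in far red, which suits your 90-minute perfusion. Pilot first to confirm that conditioning increases the positive fraction and that your spine reporter marks potentiation within that interval. Then run the six mice per group, classify cells with a fixed threshold, and score the fraction of reporter-positive spines on matched CA1 dendrites, accounting for mCherry brightness. Compare active and inactive cells within each mouse, then compare that difference between groups. A larger difference after conditioning would support preferential potentiation in recently active neurons, although attributing it to fear learning would also need context-only and immediate-shock controls.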